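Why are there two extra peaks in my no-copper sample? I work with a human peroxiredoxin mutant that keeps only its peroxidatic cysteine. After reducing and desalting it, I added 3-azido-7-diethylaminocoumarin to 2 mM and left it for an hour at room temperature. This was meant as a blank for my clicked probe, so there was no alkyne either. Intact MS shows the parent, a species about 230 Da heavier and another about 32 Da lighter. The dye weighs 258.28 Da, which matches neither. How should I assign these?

Both fit a reaction between your cysteine and the azide group. A very reactive thiol needs neither copper nor alkyne to attack an aryl-type azide, and an hour at millimolar concentration can be enough. Matching against the whole dye fails because N₂ is released.

Assign the heavier species as the sulfenamide: 258.28 − 28.01 = +230.27 Da. Addition to the coumarin itself with the azide retained would appear near +256, and you should not expect that.

Assign the lighter species as sulfur loss, −32.06 Da, after checking that your calibration separates it from dehydroalanine at −34.08. Its origin is unsettled, and it may be adduct that falls apart in the gas phase. Inject again with softer source settings. If it drops while +230 climbs, fragmentation is likely, and +230 alone undercounts your modified protein.

The precedent is narrow, so confirm that both peaks vanish when you use solvent alone or cap the thiol first. For future blanks, use the aminocoumarin, because your present blank carries a reactive group that your triazole probe lacks.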